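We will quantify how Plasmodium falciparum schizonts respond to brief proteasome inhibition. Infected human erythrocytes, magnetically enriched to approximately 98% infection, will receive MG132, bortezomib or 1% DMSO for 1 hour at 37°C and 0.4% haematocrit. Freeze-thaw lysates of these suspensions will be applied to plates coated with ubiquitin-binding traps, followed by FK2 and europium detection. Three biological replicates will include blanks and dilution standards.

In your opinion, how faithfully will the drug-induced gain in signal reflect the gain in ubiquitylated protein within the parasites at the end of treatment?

Let's start with what goes into a well, keeping all estimates rough. At 0.4% haematocrit, 100 μl holds four million cells and a few tens of micrograms of parasite protein. Micromolar inhibitor supplies 100 pmol against less than a picomole of proteasome, and an hour consumes only a few percent of the medium's glucose, so neither runs out.

Could the gain come from the host? Only 2% of cells are uninfected, and schizonts have digested much of their host cytosol. Mature erythrocytes retain ubiquitin and proteasomes but make no protein, whereas schizonts continually generate proteasome substrates. To supply even a fifth of the gain, the remnant would need to accumulate conjugates at a quarter of the parasite's rate, which is unlikely. Host conjugates would mainly raise the baseline.

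Next we compare conjugates with traps. We might load several picomoles of conjugated ubiquitin onto a few picomoles of traps, so neat lysate could compress the response. However, each chain carries several ubiquitins, and our dilution standards will show the usable range.

Finally, deubiquitylases can trim chains within minutes of thawing. The traps protect captured chains, and similar fractional losses across treatments largely cancel in the ratio. Cold handling and N-ethylmaleimide at lysis would limit the remaining bias.

We should therefore expect the gain to track parasite conjugate accumulation well, provided we read within the linear range. It is a relative measure, weighted towards soluble polyubiquitylated proteins, and the fold increase may modestly understate the change inside the parasites.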